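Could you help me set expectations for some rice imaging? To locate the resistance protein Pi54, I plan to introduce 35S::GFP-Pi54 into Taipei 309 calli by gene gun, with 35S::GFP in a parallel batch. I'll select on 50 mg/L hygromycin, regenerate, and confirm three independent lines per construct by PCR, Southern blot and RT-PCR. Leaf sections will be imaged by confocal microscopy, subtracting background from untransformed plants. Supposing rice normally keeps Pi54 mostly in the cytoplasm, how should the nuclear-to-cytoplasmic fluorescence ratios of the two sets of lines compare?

GFP localisation is easiest in large, transparent cells such as onion epidermis, and it relies on low background and a nucleus that can be distinguished from the cytoplasm. Rice leaves have small cells, crowded chloroplasts and autofluorescent walls. However, subtracting untransformed background addresses the autofluorescence, and confocal sectioning can resolve nuclei near the cut surface. Residual blur affects both constructs and would probably narrow a difference without erasing it.

The comparison also relies on the fusion remaining intact. Rearranged gene-gun inserts or proteolysis could yield free GFP, adding nuclear signal. To erase the contrast, free GFP would have to supply most of the fluorescence across three independently verified lines, which nothing here suggests. An anti-GFP immunoblot would check this directly.

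Free GFP, at 27 kDa, passes readily through nuclear pores. The fusion, at roughly 65 kDa, enters much more slowly and should also be subject to whatever keeps Pi54 in the cytoplasm.

The GFP-Pi54 lines should therefore have the lower nuclear-to-cytoplasmic ratio, probably below one, with dim nuclei against fluorescent cytoplasm. The GFP-only lines should give a ratio of roughly one or higher, with conspicuous nuclei. Measure cytoplasm in regions that exclude vacuoles and chloroplasts.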